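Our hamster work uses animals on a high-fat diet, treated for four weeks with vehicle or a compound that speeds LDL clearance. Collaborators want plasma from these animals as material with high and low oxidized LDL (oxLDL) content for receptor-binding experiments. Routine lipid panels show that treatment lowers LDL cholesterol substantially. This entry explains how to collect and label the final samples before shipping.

1. Draw blood into EDTA with antioxidants, so that handling adds as little oxidation as possible.
2. Treat cholesterol only as confirmation that the compound acted. In mice briefly given the secretion blocker 4APP, halved LDL can be nearly twice as oxidized, leaving total oxLDL unchanged. That evidence is slim and may not transfer to hamsters or this compound, so we measure directly.
3. Assay matched plasma volumes with E06, which recognizes oxidized phospholipids, and an antibody validated for hamster apolipoprotein B (apoB). Include native and oxidized LDL standards to show that the assay distinguishes them.
4. Label plasma "low oxLDL" only when its signal per mL is below vehicle by more than assay imprecision and normal animal variation. List E06/apoB separately, because it can climb while the total stays level.
5. Obtain an independent estimate by measuring 8-isoprostane in gel-filtered LDL at equal protein concentrations. Multiply the treated-to-vehicle ratio by the corresponding ratio for LDL concentration. A product near 1 indicates no depletion.
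6. Withhold the label if oxLDL has not dropped, since producing suitable plasma may require reducing oxidation as well.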